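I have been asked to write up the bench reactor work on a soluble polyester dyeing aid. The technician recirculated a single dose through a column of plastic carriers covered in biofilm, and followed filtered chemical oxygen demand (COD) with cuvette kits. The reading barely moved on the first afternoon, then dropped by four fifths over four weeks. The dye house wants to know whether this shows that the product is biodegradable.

Despite its name, filtered COD does not tell me what oxygen the microbes used. It measures oxidizable material still in solution, so anything caught on biofilm or tubing looks destroyed. The flat first afternoon excludes only quick sorption of the parent, and later fragments could behave differently.

My draft will therefore say "COD removal, not distinguished from sorption". To go further, I need sealed respirometer bottles with CO₂ traps, where I can measure both oxygen uptake and dissolved organic carbon loss. I will use 100–500 mg/L washed sludge, at 2.5–4 mg per mg product carbon, and leave air for the full dose plus sludge respiration. Replicates, blanks, and reference and toxicity controls will all run for 28 days.

My answer will be 100 × (test uptake − blank uptake)/theoretical oxygen demand, provided the reference reaches 60% by day 14 and blanks stay within 150 mg O₂/L. If dissolved carbon vanishes while the oxygen result stays well under 60%, I will withhold the claim. Sorption would still be an inference, which I would check by analysing the solids.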